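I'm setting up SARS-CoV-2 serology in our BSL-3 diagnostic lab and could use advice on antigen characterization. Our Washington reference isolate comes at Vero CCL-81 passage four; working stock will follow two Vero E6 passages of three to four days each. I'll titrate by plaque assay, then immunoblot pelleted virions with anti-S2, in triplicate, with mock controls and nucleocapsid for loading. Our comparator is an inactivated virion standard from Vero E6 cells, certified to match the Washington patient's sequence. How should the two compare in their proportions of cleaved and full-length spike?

Let's start with what sets cleavage: furin cuts spike at S1/S2 in the producer cell. Both preparations come from Vero E6, so we'd expect similar proportions if their sequences match. But only the standard is certified.

Vero cells have little TMPRSS2, and they favour variants with a mutated or deleted furin site. Our isolate has already had four passages, so it may well carry some. Can two more matter? At roughly 8–12 hours per cycle, six to eight days allows perhaps ten cycles, even with late saturation. An illustrative 1.5- to 2-fold advantage per cycle compounds to roughly 60- to 1,000-fold, taking a 1% minority to around 40–90%. Neither a good titre nor even nucleocapsid loading would reveal that.

Harvest timing and inactivation can also shift the bands, but probably less than losing the cleavage site would.

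So we should expect our stock to show more full-length spike, near 180 kDa, and less S2, near 90–100 kDa, than the standard, possibly with very little S2. The extent needs measuring. Before treating the antigens as equivalent, we should deep-sequence the received and working stocks across S1/S2, checking for deletions. If variants are substantial, we should use sequence-verified material or the certified standard.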